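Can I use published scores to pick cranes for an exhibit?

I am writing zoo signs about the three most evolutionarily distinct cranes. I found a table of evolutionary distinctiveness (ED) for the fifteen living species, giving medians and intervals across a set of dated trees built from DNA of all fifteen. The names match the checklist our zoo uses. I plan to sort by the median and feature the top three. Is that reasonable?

Best answer: All fifteen cranes were placed on those trees with their own DNA, so every score was calculated from branch lengths in the same way. Go ahead and sort them.

Published ED rankings need more care when some species were absent from the phylogeny and had their scores filled in from relatives. Such values can be too high or too low, depending on the rule used, and can displace species whose scores came from the tree. Evidence on the size of that error is mixed, so anyone using such a table should check their own group by recalculating on complete dated trees. Your table has no filled-in values, and its trees are already complete, so there is nothing to rebuild.

Take the three highest medians, and glance at the intervals for third and fourth place. If they overlap heavily, write "one of the most distinct cranes" instead of giving an exact rank. For visitors, you can describe ED as a species' share of its family tree, with each branch divided equally among the species descended from it.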